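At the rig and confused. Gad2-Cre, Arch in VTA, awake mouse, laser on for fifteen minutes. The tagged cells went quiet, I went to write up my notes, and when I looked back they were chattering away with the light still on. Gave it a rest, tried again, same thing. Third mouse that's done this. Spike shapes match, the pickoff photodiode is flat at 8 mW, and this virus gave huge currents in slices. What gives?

Your cells are most likely escaping Arch inhibition, which can wane within a minute in VTA GABA neurons. Big, brief slice currents don't guarantee fifteen minutes of silence. There are two main possibilities:

1. The pump's effect fades, perhaps as current sags and pH shifts. Intermittent light may help, so try 5 seconds on and 15 off.

2. The cells or their inputs compensate, which may call for a stronger, shunting inhibitor.

On the next run, time the escape, then cut the light for a second. A jump in firing means Arch is still working but outmatched, while little change suggests it has faded.

For today, keep blocks shorter than the escape time, and don't raise the power, which adds heat. For the full fifteen minutes, switch to eNpHR3.0 (532 or 561 nm, about 10 mW), which can keep these cells suppressed that long. It may not hold in every setup, so record through a whole block and check for rebound afterward. The fallbacks are stGtACR2 (473 nm, 1 to 3 mW) or hM4Di, verified the same way.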